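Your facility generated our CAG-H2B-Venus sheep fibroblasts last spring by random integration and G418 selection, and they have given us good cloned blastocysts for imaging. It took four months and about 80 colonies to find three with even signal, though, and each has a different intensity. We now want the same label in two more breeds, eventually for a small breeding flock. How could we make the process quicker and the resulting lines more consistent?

I would switch to a CRISPR knock-in at sheep ACTB and drop CAG. One copy at a known site should give similar intensity across breeds and predictable inheritance, whereas random arrays can silence or segregate. Pigs carrying CAG-H2B-GFP can be born normal yet develop severe neurodegeneration at three to five months. Excess histone fusion is the likely but unproven cause, so moving CAG to ROSA26 may not help. Sheep may differ, but monitor gait well beyond five months before expanding the flock.

- Sequence the ACTB 3′ UTR in both breeds first, since polymorphisms can impair cutting and repair, and test two or three guides.
- Build one promoterless IRES-H2B-Venus donor with roughly 1 kb homology arms, preserving actin's stop codon and polyadenylation signal.
- Electroporate Cas9 ribonucleoprotein and donor into early passage fetal fibroblasts, and sort fluorescent cells four days later. Male lines let you expand a flock fastest.
- Pick 30 to 50 colonies per breed, check both junctions, copy number and backbone absence, then karyotype evenly labelled heterozygotes. Freeze early, because senescence is the main constraint.

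Allow roughly two to three months once the donor is ready. Check brightness in cloned blastocysts before any transfers, as they may be dimmer than your present lines, and keep two or three clones per breed because cloning competence varies.

For embryo imaging alone, piggyBac followed by sorting a narrow intensity window gives labelled cells in a few weeks. If crossbreds are acceptable, breeding from one validated ram avoids further cloning, with half his lambs inheriting a heterozygous label. Start the approvals for a modified flock while the cells are being made.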